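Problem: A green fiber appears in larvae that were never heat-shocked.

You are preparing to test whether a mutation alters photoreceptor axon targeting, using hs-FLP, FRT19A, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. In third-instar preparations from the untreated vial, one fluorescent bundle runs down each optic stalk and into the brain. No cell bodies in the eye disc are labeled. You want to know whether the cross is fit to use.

The usual first move is to rebuild the Gal80 stock, but this pattern gives you no reason to. Expect Bolwig's nerve, the optic nerve of the larva, to fluoresce in this genotype even when Gal80 is silencing the disc. Missing Gal80 would light up the whole photoreceptor field.

Confirm the fiber's route. It should come from the mouth hook region, pass over the eye-antennal disc and finish in the larval optic neuropil. Look at several unshocked animals, since this escape from repression is unexplained and only thinly documented. If the route fits, keep the cross and save the images for reference.

In heat-shocked samples, locate that nerve before scoring and leave it out. Otherwise, each hemisphere gains a spurious R8 or overshooting R1-R6 axon. Accept only fibers that lead back to fluorescent cell bodies in the disc, identify their types with markers, and compare them with wild-type clones scored the same way. Ro-tau-lacZ cannot rule out the nerve, because it labels that too.

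If a sample lacks the bundle, check for tearing, a shallow stack or an absent driver or reporter.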